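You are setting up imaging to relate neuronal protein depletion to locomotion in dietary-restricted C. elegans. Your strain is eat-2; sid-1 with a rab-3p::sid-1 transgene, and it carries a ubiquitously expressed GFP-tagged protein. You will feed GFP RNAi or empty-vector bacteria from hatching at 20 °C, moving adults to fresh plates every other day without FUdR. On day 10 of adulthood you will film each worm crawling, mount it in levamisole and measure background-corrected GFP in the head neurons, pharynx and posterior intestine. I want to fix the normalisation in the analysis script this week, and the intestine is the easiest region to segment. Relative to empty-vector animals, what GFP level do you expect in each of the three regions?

Your strain lacks SID-1 except where the transgene supplies it, and cells need SID-1 to bring ingested double-stranded RNA into their cytoplasm. On paper, then, GFP falls in neurons and stays at control levels in the pharynx and intestine, making the intestine a convenient denominator.

Before writing that into the script, imagine finding that the intestine had dimmed too. Could silencing have spread from the neurons? That is an unlikely route, since the receiving cells would still need SID-1. Could dietary restriction or age have lowered expression? Both affect the empty-vector animals as well. Levamisole is also common to both groups, and regular transfers should keep younger progeny out of your sample.

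The harder possibility to dismiss is that the intestine makes a little SID-1. A neuronal promoter in a transgene is not guaranteed to be exclusively neuronal, and the posterior intestine is particularly prone to stray expression, especially from multicopy constructs with the common unc-54 untranslated region. I don't know your construct's details, but a small leak could be enough. These cells meet the ingested RNA first, worms amplify the silencing signal, and your exposure lasts about two weeks. Dividing by a depleted intestine would understate neuronal knockdown and could distort its relationship with crawling.

The pharynx is less vulnerable, because it responds relatively poorly to feeding RNAi, although your outline must exclude the neighbouring nerve ring. Reduced feeding in eat-2 might weaken neuronal knockdown, but such long exposure is unlikely to leave it absent. Meanwhile, aged intestines contain autofluorescent granules that ordinary background subtraction leaves behind, so real depletion there could look deceptively mild.

I expect GFP to be clearly but incompletely reduced in head neurons, close to control in the pharynx, and partly reduced in the posterior intestine. I am fairly confident of the first two, while intestinal loss is only somewhat more likely than not. Write the script to express each region relative to its own same-session empty-vector mean, without an intestinal denominator. Include age-matched worms lacking GFP to subtract autofluorescence, and treat the intestine as a readout of tissue specificity.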